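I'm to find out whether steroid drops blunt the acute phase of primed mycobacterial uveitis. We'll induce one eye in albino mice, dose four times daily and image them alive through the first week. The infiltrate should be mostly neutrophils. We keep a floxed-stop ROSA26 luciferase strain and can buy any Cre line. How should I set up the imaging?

I'll be viewing a small target through and beside other tissue, all carrying the same reporter gene. In any such measurement, what counts is how far the target rises above its surroundings. A label can mark nearly every cell of interest and still be useless if it also lights their neighbours.

My instinct would be S100A8-Cre, since it's the neutrophil driver. But exposed skin in that line glows before any inflammation, and this probably hides the eye, though the cause is untested. Even my untreated mice could look quiet, leaving the steroid no signal to reduce.

So I'll order LysM-Cre. The evidence is limited, but it separates inflamed from fellow eyes in living mice, which S100A8-Cre doesn't reliably do. I'll inject luciferin ten minutes ahead, dilate the pupils, shield ears and snout, and average three or four exposures of about three minutes. Background shifts between sessions, so each time I'll subtract fellow-eye flux from inflamed-eye flux and divide by the flux from fur on top of the head. Before dosing a cohort, I want a pilot in which that score beats baseline and sham injection on day 2.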